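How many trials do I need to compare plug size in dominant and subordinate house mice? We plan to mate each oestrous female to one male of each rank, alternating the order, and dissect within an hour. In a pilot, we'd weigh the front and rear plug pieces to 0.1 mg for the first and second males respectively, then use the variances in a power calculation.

Best answer: Those variances depend on treating a physical break as a boundary between sources. Deposits pressed together can fuse and later part somewhere else, and replication won't restore their ownership.

In bank voles, the cervical piece can contain both males' material, leaving only part of the second male's behind it. If mice behave similarly, you'd underestimate whoever mates second, and size your experiment partly on variation in where plugs break. That's only a suspicion for mice. Isotope-labelling one male and analysing both halves of each piece would test it.

Base the pilot on single matings instead. Rest each male for at least a week, give him his own female, weigh the whole plug, and calculate your sample size from those weights. In any double matings, enter both individual masses as missing wherever mixing is suspected, even after a clean split, and report how many you excluded.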